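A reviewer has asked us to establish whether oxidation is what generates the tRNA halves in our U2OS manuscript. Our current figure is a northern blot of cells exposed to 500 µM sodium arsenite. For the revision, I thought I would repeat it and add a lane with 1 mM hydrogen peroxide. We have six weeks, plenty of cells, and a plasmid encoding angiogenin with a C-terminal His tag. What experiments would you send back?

Arsenite and peroxide are the standard pair, but each can give the wrong answer here. The antioxidant N-acetylcysteine (NAC) does not prevent arsenite-induced cleavage, so your figure cannot establish oxidation as the cause. Peroxide makes few halves or none, which could persuade the reviewer that oxidation is irrelevant.

The explanation is that two events govern yield. Angiogenin and related RNases must come off their inhibitor RNH1, and oxidation must inhibit RTCB, a ligase that probably repairs the nicks. Arsenite achieves the first and peroxide the second. Menadione achieves both, and NAC abolishes its effect, so base the revision on it.

1. Give the cells 100 µM menadione and collect RNA at two hours. You gain nothing by adding arsenite.
2. In parallel, treat dishes with vehicle, 5 mM NAC, and menadione plus NAC. Loss of the induced halves with NAC is your key evidence. Repeat the rescue with a non-thiol antioxidant, because NAC can consume menadione directly.
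3. Hybridize northern blots with probes for the 5′ halves of tRNA-Gly-GCC and initiator tRNA-Met.
4. Reprobe for precursor tRNA-Tyr fragments, which pile up when RTCB cannot join the exons. Seeing these without halves suggests that the RNases are still restrained. Weak halves without them suggest that RTCB is still working.
5. Express your tagged angiogenin for 48 hours, apply the stress, and immunoprecipitate the tag from cytoplasmic lysate. Blot for angiogenin and RNH1. A lower ratio of RNH1 to recovered angiogenin signals release.
6. Run arsenite and peroxide singly and together at your planned doses. The mixture should outperform either one.

This scheme rests on single doses in one cell line, and other groups have had mixed results, so pilot the first three steps before promising anything. In your reply, avoid claiming that arsenite involves no redox chemistry, and call the cleavage angiogenin-dependent only if a knockdown or knockout supports it.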